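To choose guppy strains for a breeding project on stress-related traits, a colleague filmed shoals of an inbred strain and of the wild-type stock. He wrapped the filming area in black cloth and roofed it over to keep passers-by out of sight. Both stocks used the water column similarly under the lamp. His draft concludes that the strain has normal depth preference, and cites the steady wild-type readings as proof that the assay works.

The conclusion holds only under the cloth. Cover can conceal a strong tendency to stay on the bottom, and steady wild types cannot exclude this, because they may act the same without it.

He should run new shoals of both stocks with and without the surround, placing the bare tank mid-room at equal water depth and similar brightness. Both conditions matter, as some surface preferences appear only under cover. He should then score each depth third per shoal and test the strain-by-setting interaction. This effect is known from limited zebrafish work, and that test will show whether his guppies share it.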